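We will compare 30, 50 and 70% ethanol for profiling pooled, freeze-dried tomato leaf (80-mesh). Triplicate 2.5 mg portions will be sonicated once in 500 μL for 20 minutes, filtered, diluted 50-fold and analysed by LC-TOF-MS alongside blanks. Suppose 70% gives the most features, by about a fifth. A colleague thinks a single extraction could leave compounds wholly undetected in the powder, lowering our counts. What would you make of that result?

The colleague's concern turns on the difference between incomplete recovery and no detection. One extraction will leave some material behind, but 500 μL on 2.5 mg is a generous 200 mL per gram, and finely ground, freeze-dried leaf offers short diffusion paths. Twenty minutes of sonication should release much of whatever each solvent can dissolve. Even if a second extraction recovered another quarter as much, it would mainly contain the same compounds, and only features near the detection threshold would be affected. Wall-bound or very insoluble compounds would largely stay behind however often the step was repeated. To reverse the ranking, incomplete extraction would have to selectively cost a weaker ethanol mixture about a sixth of its features, which is unlikely here.

A second consideration is that features include adducts, isotopes and fragments, so a fifth more features need not mean a fifth more metabolites. This limits the wording, but gives little reason to doubt the ranking under identical processing. The blanks account for solvent and filter background, while the 50-fold dilution leaves at most 1.4% ethanol if made in water, too little to distort chromatography appreciably.

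The result would support choosing 70% ethanol as giving the broadest detectable coverage of the three under this protocol, plausibly because it recovers more of the less polar constituents while retaining most polar ones. The counts are not a complete inventory of the leaf, but the single extraction does not undermine the comparison, and repeated extraction is unnecessary for this decision.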